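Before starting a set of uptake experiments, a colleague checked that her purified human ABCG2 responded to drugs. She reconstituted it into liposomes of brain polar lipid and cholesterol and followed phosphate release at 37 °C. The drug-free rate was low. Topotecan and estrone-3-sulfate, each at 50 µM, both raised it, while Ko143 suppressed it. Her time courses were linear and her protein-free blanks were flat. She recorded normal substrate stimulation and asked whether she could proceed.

Her reading is right. Topotecan can lower ABCG2's hydrolysis when the empty transporter already cycles faster than the drug-loaded one, as can happen in nanodiscs with high basal activity. Her protein is in liposomes and turns over slowly without drug, so that cause is absent and both substrates should stimulate it.

She should divide each blank-corrected drug rate by the blank-corrected basal rate and record those ratios beside the absolute values. The preparation is behaving as expected, and she can start the uptake experiments as planned.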